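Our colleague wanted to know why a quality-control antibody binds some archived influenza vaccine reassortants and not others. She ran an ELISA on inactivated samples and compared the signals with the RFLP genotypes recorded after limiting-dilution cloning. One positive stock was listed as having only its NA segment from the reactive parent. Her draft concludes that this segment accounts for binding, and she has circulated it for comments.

The conclusion is plausible, but it treats the recorded genotype as a full inventory of one stock. A dilution clone can retain both parents' copies of a segment, even at levels ordinary sequencing would reveal. Some reactive-parent HA, for example, could be supplying the signal, and a saturated ELISA could make that minority look fully positive. Reassortants also often carry amino acid changes that digests never examine.

The essential revision is to sequence all eight segments from the passage used for the ELISA, together with the actual parents. She should examine the chromatograms wherever the parents differ. Repeated double peaks along a segment would indicate mixture. She should also list substitutions found in neither parent.

She should then obtain several plaque-purified subclones, genotype them, and measure binding within the assay's linear range. Since siblings share mutations, independently derived and reciprocal reassortants from the archive are needed too.

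These are precautions, and there is little evidence on how often mixtures change an assignment. For now, the draft should say that the detected genotype implicates NA, with mixture and other mutations not excluded.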